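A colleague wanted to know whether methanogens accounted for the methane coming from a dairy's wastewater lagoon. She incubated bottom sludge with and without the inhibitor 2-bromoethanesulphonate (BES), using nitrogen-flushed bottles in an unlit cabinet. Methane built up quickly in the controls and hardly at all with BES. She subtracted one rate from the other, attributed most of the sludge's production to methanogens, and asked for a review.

Taking control minus BES as methanogenesis is standard, but it can fail in oxygenated, illuminated water, where BES may itself stimulate methane production and mask inhibition. Such samples need independent evidence, such as mcrA transcripts.

Her sludge, however, was incubated under nitrogen in darkness, so that concern does not apply. Her calculation and conclusion stand. She should report the mean control rate minus the mean BES rate with a confidence interval, adding the usual note that incomplete inhibition would make the estimate somewhat low.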